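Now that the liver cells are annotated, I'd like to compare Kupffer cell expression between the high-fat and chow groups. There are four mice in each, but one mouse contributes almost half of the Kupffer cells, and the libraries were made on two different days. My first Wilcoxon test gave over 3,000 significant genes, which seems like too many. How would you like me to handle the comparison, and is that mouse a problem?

I'd use pseudobulk, summing raw Kupffer cell counts per mouse and comparing four against four in edgeR or DESeq2. Your Wilcoxon test treated cells as independent replicates, so even one animal's quirks could become highly significant.

First, tabulate diet against library day. If both diets appear on both days, use the design ~ day + diet. If each diet was prepared on its own day, no correction can separate the effects, and key findings will need confirming in independent mice processed together.

- Remove doublets and poor-quality cells, and aim for at least 30 to 50 Kupffer cells per mouse.
- Sum uncorrected counts, then use filterByExpr, TMM normalization and edgeR's quasi-likelihood test with robust = TRUE.
- Report genes at an FDR below 0.05 with their fold changes, and plot the top hits by mouse.

The large contributor isn't a problem in itself, because it becomes one sample of eight and normalization handles its larger total. Check it on a PCA of the pseudobulk log counts, and rerun without it as a sensitivity check. Similar fold changes are reassuring, even if the p-values weaken. I'd exclude it only for an independent reason, such as illness or a failed preparation. If it or another mouse is noisy but valid, limma's voomWithQualityWeights will downweight it.

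Before interpreting the list, look for hepatocyte transcripts such as Alb and Apoa1. Ambient RNA can differ with diet, so if these appear among the hits, run SoupX or CellBender per library and repeat. Also check Clec4f, Timd4 and Trem2, since a high-fat diet can bring in monocyte-derived macrophages, making a change in composition look like regulation within resident cells. If so, analyze those populations separately where numbers allow.

Expect a much shorter list. If little passes, run camera or fgsea with Hallmark gene sets using all tested genes, since coordinated pathway shifts are often detectable with four mice per group.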